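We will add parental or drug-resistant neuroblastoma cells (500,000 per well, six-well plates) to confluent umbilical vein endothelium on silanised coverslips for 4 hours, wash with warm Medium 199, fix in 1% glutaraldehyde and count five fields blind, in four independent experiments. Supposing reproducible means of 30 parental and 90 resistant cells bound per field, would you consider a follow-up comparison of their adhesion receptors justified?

Wash-and-count endothelial adhesion assays were largely developed with leukocytes, which arrive as single cells and hardly divide during the test. Your neuroblastoma cells do divide, so unequal growth could contribute. To generate a threefold difference in four hours, however, the resistant cells would need to double about every 2.5 hours while the parental cells stood still. With a rough doubling time of a day or more, either line would increase by only about 12% or less, and the difference between them would be smaller still. Growth cannot explain 30 versus 90.

Neuroblastoma cells can also clump, allowing one endothelial contact to retain several cells. To account for your result, the attached resistant units would have to contain about three times as many cells on average. That would be conspicuous in the fields you are already counting, and nothing you describe suggests it.

Yes, I would consider the receptor comparison justified. A reproducible threefold difference from equal inputs is good evidence that the resistant line is better retained on endothelium under these conditions. Surface NCAM and integrins would be sensible starting points for flow cytometry, using the same detachment method for both lines, followed by blocking or altering expression of any candidates to see whether they account for the binding.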